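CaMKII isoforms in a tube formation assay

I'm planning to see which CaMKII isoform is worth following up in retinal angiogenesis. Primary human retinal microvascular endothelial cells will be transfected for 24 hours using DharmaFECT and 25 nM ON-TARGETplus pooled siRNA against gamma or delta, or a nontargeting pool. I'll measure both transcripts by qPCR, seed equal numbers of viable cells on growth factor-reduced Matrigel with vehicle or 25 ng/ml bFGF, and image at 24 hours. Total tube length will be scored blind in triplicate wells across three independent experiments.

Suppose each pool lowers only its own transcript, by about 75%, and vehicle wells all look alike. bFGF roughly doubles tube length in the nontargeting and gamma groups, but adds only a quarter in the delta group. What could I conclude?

If you set vehicle tube length at 100, bFGF adds about 100 in the nontargeting and gamma groups and 25 in the delta group. Delta knockdown therefore removes roughly three quarters of the response while sparing basal network formation.

Transfection lipid or introduced RNA could alter growth factor responsiveness, but all three groups receive the same lipid and 25 nM RNA, and two still double their tube length. To explain your result, the disturbance would have to be large and confined to the delta pool. Shared transfection stress cannot do that, and equal viable seeding with matching vehicle wells argues against general toxicity. A sequence-specific off-target effect remains possible, although chemical modification and pooling, at roughly 6 nM per duplex, make it less likely than the intended effect.

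Timing deserves more thought, because protein disappears more slowly than its transcript. Your assay runs from about 24 to 48 hours after transfection begins. With an illustrative protein half-life of one day and a prompt 75% fall in message, roughly 60% of the protein would remain at seeding and 45% at imaging. Silencing normally lasts several days, so it won't wear off during the assay. Residual protein would tend to understate delta's contribution, but it could hide a contribution from gamma if that protein is more stable or present in excess.

You could conclude that CaMKII delta contributes substantially to bFGF-induced tube formation in these cells and is the isoform to follow up. Gamma shows no requirement at this degree of knockdown, which falls short of proving it has no role. I'd proceed with delta, confirming protein loss and reproducing the effect with two individual siRNAs or an siRNA-resistant rescue before extending the claim to retinal angiogenesis in vivo.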